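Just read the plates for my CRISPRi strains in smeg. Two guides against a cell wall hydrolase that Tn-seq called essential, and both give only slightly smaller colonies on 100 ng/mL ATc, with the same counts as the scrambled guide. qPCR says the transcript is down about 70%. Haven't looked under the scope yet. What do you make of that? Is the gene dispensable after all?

I wouldn't call it dispensable yet. Most likely the remaining 30% of transcript supplies enough enzyme, as hydrolases can need deep depletion before growth suffers.

1. Look under the scope after 12 to 24 hours with ATc, alongside the scrambled control. Chains, branches or bulges would reveal a defect that counts miss.
2. Dilute induced cultures into fresh ATc for two or three passages to deplete existing protein.
3. Try two or three guides with stronger PAMs, targeting the nontemplate strand. More ATc is unlikely to help.

If growth survives over 95% knockdown, check whether the Tn-seq call reflects a different medium, few TA sites or polarity. To settle it, delete the gene with a second copy integrated at L5, then see whether that copy can be swapped for empty vector.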